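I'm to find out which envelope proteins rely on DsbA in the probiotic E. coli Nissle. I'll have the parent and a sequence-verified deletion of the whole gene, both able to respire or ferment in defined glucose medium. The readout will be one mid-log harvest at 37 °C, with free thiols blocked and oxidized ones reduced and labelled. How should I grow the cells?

Residual expression is the usual worry with a mutant, but a gene that's entirely gone can't leak.

What bothers me more is that I'll disable one mechanism and then score only whether the job got done. Anything else that can finish it in time will make my mechanism seem dispensable. Worm geneticists meet this when a weakened egg-fertilizing pouch empties normally in crawling animals but often fails in immobilized ones, possibly because body movement helps push the embryos out.

My equivalent of crawling would be shaking. In aerated laboratory E. coli, some DsbA substrates get their disulfides anyway, probably from air oxidation, so a steady-state comparison understates their dependence however evenly the flasks are aerated. I can only suspect this of Nissle, but if it holds, I'd leave real substrates off the list.

So I'll restrict oxygen for both strains, using 15 mL screw-cap tubes filled to the brim and sealed, and keep a shaken pair for comparison. I'll try a starting OD600 of 0.01–0.02, so that most protein is made after oxygen falls, and follow growth in spare tubes. Harvest tubes stay shut until the moment I quench in ice-cold TCA, 10% final. If the masking occurs here, the mutant's OmpA should lose much more label in tubes than in flasks, while the parent's stays oxidized.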